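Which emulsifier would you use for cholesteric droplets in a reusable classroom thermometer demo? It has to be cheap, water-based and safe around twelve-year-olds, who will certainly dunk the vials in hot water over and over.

I'd use polyvinyl alcohol (PVA), ideally 87 to 89% hydrolysed, at about 5 wt% in water. It's cheap, has low toxicity, tolerates repeated warming and aligns the liquid crystal along the droplet surface, which gives good colour. Dish soap and SDS tend to spoil that alignment.

Sprinkle the powder into cold water, stir at about 80 °C until clear, and cool. Gently stir in around 5% of a thermochromic cholesteryl ester mixture, warmed until fluid. Aim for droplets of 50 to 100 µm, since very fine ones look milky. Diluted clear PVA school glue is worth trying if you can't get the powder.

Use small, heat-resistant plastic vials with the caps glued on, and paint the backs black to bring out the colour. Keep the bath at or below 45 °C to protect fingers, and choose a mixture that changes colour between about 25 and 40 °C. A little cosmetic preservative, at the label dose, will hold off mould.

Put one vial through twenty hot and cold dunks before making the class set. Droplets that merely collect in a layer need only a gentle inversion, but if they merge, raise the PVA to 8 to 10%. If the vials must last for years, buy microencapsulated thermochromic liquid crystal slurry instead, whose solid walls prevent merging.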